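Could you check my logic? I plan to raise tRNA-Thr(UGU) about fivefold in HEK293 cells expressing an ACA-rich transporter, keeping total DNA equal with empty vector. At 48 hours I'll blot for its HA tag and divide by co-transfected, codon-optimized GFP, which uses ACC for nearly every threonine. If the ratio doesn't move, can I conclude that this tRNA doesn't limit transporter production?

Most people would ask about unequal DNA loads, but your empty vector covers that. My concern is that your standard receives the treatment too, and is presumed indifferent because it has no obvious way to respond. Whenever such a standard does respond, the ratio shows only how the two responses differ. Bacterial geneticists face this with a supposedly constant promoter, J23101, which the activated regulator LuxR can inexplicably repress, inflating everything measured against it.

Your standard is GFP, and its error runs the other way. If transporter and GFP both tripled, you would see a flat ratio and dismiss a tRNA that had tripled your yield. So that result would tell you only that the two behaved alike.

In HEK293 cells, this scarce tRNA raises codon-optimized GFP even though GFP has hardly any ACA. A modified wobble base may let it read ACC, but that is unproven. Either way, conventional codon assignments cannot show that a control is inert.

Stain the membrane for total protein, divide the transporter band by that, and express the result relative to empty vector. Report GFP in the same way as an outcome of its own. Add a tRNA titration with GFP but no transporter, plus an unrelated tRNA to test specificity. Average independent transfections, and call the transporter unresponsive only if its amount per total protein holds steady within narrow limits.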